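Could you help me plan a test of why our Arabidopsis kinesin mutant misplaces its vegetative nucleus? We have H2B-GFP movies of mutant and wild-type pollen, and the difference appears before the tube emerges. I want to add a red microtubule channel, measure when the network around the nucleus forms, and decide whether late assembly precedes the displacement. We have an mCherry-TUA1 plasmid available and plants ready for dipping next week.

Tagging tubulin is customary, but it leaves Arabidopsis grains largely diffuse, even with native promoters in matching mutants, so you could not time assembly. EB1 fusions fail too.

Instead, transform wild type with LAT52::mCherry-MBD, the N-terminally tagged MAP4 microtubule-binding domain, which labels grains and tubes. Select a moderate expresser, confirm normal germination, growth and fertility, and cross that insertion into both H2B-GFP backgrounds. Film from hydration onward.

Success differs among laboratories, so before comparing genotypes, verify the pattern and exclude excess bundling against wild-type anti-β-tubulin staining.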